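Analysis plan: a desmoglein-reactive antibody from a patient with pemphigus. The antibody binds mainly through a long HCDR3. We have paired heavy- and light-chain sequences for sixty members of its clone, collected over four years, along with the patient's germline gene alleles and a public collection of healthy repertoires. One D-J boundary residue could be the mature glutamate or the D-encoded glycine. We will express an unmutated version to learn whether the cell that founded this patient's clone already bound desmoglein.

The natural first move is to align the nucleotides and infer the ancestor from the clone's tree, and that is what we will do. It would fall short if the construct had to represent the cells a vaccine must prime across many people. Their independently formed junctions would call for the residue most common in unexposed repertoires. Our question concerns the founder of one patient's clone, however, and substituting a popular residue could create an antibody that this patient never made.

We will align all sixty members to the patient's own V, D and J alleles and build a phylogeny with a model suited to somatic hypermutation. We will then infer the unmutated heavy and light chains and report the support for each candidate codon at the boundary. The healthy repertoires will not determine that assignment.

The best-supported ancestor will be expressed and assayed beside the mature antibody and a negative control. If both residues remain plausible, we will test both versions. Agreement will make the conclusion independent of this position, while disagreement will leave the founder's reactivity unresolved.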